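A yeast splicing reporter is meant to reveal faulty RNA processing: cells grow only if they splice a gene that they need. But growth takes very little product, so a mutant can make much less and still form colonies. Any test that is satisfied by a fraction of normal activity can conceal a large loss.

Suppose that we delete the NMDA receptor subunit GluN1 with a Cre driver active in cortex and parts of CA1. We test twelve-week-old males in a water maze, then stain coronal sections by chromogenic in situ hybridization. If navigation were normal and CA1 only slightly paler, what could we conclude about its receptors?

Navigation is our colony growth, since a subset of working neurons may suffice. The stain is forgiving too: colour builds nonlinearly, and expressing cells probably hide their empty neighbours. Both would lead us to underestimate deletion.

We could conclude only that performance is preserved. Where Cre is active, such results can coexist with loss of NMDA currents in roughly half the neurons. To find our own fraction, we record spontaneous currents from individual CA1 cells in magnesium-free solution, then block AMPA receptors with 20 µM NBQX. Positive cells retain slow events that 50 µM D-AP5 abolishes, while negative cells lose their previously clear events. We report the negative fraction across several mice, alongside floxed controls.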